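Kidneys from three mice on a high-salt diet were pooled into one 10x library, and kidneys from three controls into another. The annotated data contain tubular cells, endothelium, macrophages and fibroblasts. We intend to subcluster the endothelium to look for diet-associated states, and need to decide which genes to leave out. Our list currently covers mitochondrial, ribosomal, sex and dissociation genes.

Write a gene's log2 fold change in cell type c as D(c) = B(c) + L, where B is biology and L is the library's contribution. B usually varies between cell types, whereas L is shared. Therefore, before subsetting, compare libraries within every major type and flag genes with |D| > 1 and the same sign throughout.

Keep coherent programs, since diet can also act everywhere. Drop the remaining genes from the variable features, along with Gm42418, Malat1, Cmss1 and Cdk8. The last two escape standard lists but can rise library-wide and split subclusters. That evidence is observational, so cluster both ways.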